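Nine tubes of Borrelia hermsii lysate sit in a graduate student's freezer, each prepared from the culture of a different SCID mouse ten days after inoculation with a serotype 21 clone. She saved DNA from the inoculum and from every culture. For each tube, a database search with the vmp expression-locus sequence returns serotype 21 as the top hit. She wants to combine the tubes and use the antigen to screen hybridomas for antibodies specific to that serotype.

Start with how the cells in a tube arose. In each generation, some fraction r replaces its expressed vmp by spontaneous gene conversion. Antibodies would clear the founder, but they are not needed for switching. A SCID mouse therefore retains the founder together with its variants.

Under equal growth, the variant fraction after g generations is 1 − (1 − r)^g, approximately rg. Taking r as 0.0001 to 0.001 and g as 30 to 50 gives 0.3 to 5 percent. Do not trust that reassuring figure. Expect most day-10 cultures to be detectably mixed. Faster switching, unequal growth, outgrowth or PCR bias could explain the gap. The evidence is narrow, so she must check her own material.

The checks follow from what a mixture contains.

1. Different templates give superimposed digests. She should amplify the locus from each culture and run cut and uncut products beside the typed inoculum. One template's fragments add up to its length, so an excessive total or extra bands suggests a mixture, provided digestion is complete.

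2. The majority template dominates base calling, which makes a top hit compatible with impurity. She should look for overlapping peaks and resolve doubtful traces by amplicon cloning or deep sequencing.

3. Each sequenced clone misses a variant at fraction f with probability 1 − f, so n clones detect it with probability 1 − (1 − f)^n. Five miss a 20 percent variant about a third of the time. Finding a 5 percent variant with 95 percent probability takes about 60.

She should pool only tubes meeting her purity requirement and verify the protein by immunoblot.

Because variants accumulate with growth, the main remedy is earlier harvest with minimal outgrowth. Day 3 is a reasonable candidate, but its support comes from immunocompetent mice, so she should type serial SCID samples first. She can also reclone by limiting dilution and retype, or screen against recombinant Vmp.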